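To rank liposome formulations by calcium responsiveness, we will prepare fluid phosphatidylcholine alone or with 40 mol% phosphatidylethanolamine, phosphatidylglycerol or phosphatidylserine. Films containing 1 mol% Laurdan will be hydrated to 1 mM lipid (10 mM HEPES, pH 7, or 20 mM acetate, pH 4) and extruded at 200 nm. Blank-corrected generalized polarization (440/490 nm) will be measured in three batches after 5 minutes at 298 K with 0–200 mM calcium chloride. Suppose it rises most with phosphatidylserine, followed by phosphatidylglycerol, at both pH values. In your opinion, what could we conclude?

Added calcium first meets the buffer, which differs between the two pH values and might bind calcium or perturb headgroups. At pH 4, only about 3 mM of the acetate is ionised, and its weak complex would take up roughly a few percent of the calcium at most. HEPES binds very little. Some acetic acid may enter the interface and shift the baseline, but each formulation is compared with its own calcium-free value in the same buffer. Creating the ranking would require a large, headgroup-selective effect shared by two unrelated buffers, which is implausible.

Calcium then reaches the membrane, where anionic lipids concentrate and bind it. Phosphatidylserine offers both carboxylate and phosphate groups, and partial protonation at pH 4 should weaken binding without abolishing it. Bound calcium may also bridge vesicles or create tightly packed domains. Laurdan remains in the lipid, however, and its intensity ratio is fairly insensitive to some material settling, while blanks correct much of the scatter. Exclusion of the probe from calcium-rich phosphatidylserine domains would tend to understate the leading response. These effects could alter the size of the change at high calcium, but are unlikely to create the order.

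The supported conclusion is that the phosphatidylserine formulation is the most calcium-responsive, followed by phosphatidylglycerol, with the two zwitterionic formulations responding less under both conditions. The rise indicates a less hydrated, less mobile interface, consistent with calcium binding to anionic headgroups. It ranks the membrane response, without establishing binding constants or whether the vesicles stay intact.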